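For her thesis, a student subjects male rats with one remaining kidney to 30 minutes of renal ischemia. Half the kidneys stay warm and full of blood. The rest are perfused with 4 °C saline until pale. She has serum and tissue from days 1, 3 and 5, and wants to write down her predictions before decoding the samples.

**Which group should she expect to fare worse?**
Despite being cold, the saline kidneys will probably show higher creatinine and necrosis persisting through day 5. Brief warm clamping is mild and resolves sooner.

**Would different cooling fix this?**
Probably not, because saline harms similarly at 4 and 15 °C. She should switch to a preservation solution such as histidine-tryptophan-ketoglutarate, which injures less and works best at 4 °C.

**How certain is this?**
Findings vary between laboratories. She should compare both fluids with unflushed clamping herself, matching ischemia times.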